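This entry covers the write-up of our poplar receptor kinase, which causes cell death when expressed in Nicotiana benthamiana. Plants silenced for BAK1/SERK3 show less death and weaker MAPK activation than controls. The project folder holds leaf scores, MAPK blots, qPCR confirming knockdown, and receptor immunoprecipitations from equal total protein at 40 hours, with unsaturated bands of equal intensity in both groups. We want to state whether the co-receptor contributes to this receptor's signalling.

A knockdown becomes hard to interpret when it also lowers the amount of receptor, as BAK1/SERK3 silencing does with SOBIR1. Separating shortage from failed signalling then calls for dominant-negative variants in unsilenced plants. Here the immunoprecipitations show that the poplar receptor is equally abundant in both groups. Shortage does not explain the weaker response, so analyse the silencing experiment in the ordinary way.

1. **Summarise cell death for each plant.** Patches on one plant share its condition and degree of silencing, so counting them separately would exaggerate the sample size.
2. **Compare silenced and control plants with a test suited to ordered scores.** Account for experimental batch, because responses vary between sowings. Report the size of the difference and its uncertainty.
3. **Quantify the MAPK blots.** Divide each phospho-MAPK signal by its loading control, then express it relative to control plants on the same membrane. This corrects for loading and exposure, and gives a readout that precedes visible collapse.
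4. **Present the qPCR alongside the phenotype.** Readers need to see that the intended transcripts fell. Check the silencing fragment against related SERK genes, since these may have been reduced as well.
5. **Include the existing receptor blot in the figure.** Give the harvest time and protein input in the legend. This shows that the responses were compared at similar receptor levels.
6. **State the conclusion directly.** If the differences hold across batches, write that BAK1/SERK3 homologues are needed for full cell death and MAPK activation by this receptor in Nicotiana benthamiana. No further experiment is needed to correct for receptor abundance.
7. **Keep the claim within the assay.** These data concern an overexpressed receptor in a foreign host. They do not show that the co-receptor phosphorylates it directly, or that the same requirement holds in poplar.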